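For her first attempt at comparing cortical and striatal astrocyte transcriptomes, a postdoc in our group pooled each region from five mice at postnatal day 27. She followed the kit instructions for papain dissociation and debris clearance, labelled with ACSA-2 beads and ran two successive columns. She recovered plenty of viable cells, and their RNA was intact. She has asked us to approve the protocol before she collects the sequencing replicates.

I would request one change before approval, which is to remove O4-positive cells before any ACSA-2 beads enter the tube. Viability and RNA quality say nothing about cell identity. With juvenile forebrain, her procedure can leave astrocytes at just three-fifths of the sample, and most of the remainder belongs to the oligodendrocyte lineage. Her second column offers little protection against contaminants that have bound beads.

Following a 10-minute Fc block, she should add the recommended dose of anti-O4 beads for 15 minutes in the cold. She should then wash the cells, apply them in 500 µL to an MS column in the magnet, and pool the effluent with three washes. Her existing selection starts from that pool.

This may bring astrocytes to around 85% and O4-positive cells down to about 6%, although these are only planning figures. A split-sample pilot for each region, stained for ACSA-2, O4 and viability, will show her own purity and yield. If O4 positivity stays well above 5–10% of live singlets, she should titrate the beads or deplete again.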